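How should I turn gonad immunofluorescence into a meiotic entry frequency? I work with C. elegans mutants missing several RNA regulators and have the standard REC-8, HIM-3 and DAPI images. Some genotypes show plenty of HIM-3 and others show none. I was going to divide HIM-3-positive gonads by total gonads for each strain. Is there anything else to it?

Those images arise from antibodies finding protein, and regulator mutants can lose that signal while still entering meiosis. HIM-3 behaves this way in gld-1 gls-1, where your calculation would wrongly give zero. That is known from just one allele combination, so check your own strains by staining for phospho-SUN-1 alongside REC-8 and DAPI.

Put a gonad in the numerator if it has a boundary with sharply reduced nucleoplasmic REC-8 and crescent nuclei, followed by envelope phospho-SUN-1 in more than isolated cells. Absent HIM-3 should not overrule those three agreeing signs.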